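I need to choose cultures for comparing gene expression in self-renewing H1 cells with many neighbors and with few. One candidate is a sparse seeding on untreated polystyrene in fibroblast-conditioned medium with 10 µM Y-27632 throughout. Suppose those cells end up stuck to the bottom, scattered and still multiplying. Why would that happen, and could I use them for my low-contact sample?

Yes, you can use them. H1 cells attach under those conditions and self-renew mostly separately, retaining Oct3/4, Nanog and the ability to form all three germ layers. Why they attach is unknown. ROCK inhibition loosens junctions, which probably favors separation, though the cells might just survive singly and crawl apart. Seed about 10,000 cells/cm², maintain the inhibitor and passage every 3–4 days. For your high-contact sample, use established Matrigel colonies, which persist at 10 µM, and report the surface as a second difference between the samples.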